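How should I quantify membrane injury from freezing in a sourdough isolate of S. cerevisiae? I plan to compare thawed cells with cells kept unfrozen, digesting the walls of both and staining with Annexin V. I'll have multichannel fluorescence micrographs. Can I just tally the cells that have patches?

A plain tally risks counting bud scars, which show Annexin V in digested wild-type yeast without any added stress. Co-stain with Calcofluor white to reveal scars as chitin rings. Don't reject solid chitin spots too, since detergent-induced damage sits on those. These patterns come from growing, rich-medium cultures and aren't established for your isolate or for freezing, so check that unfrozen cells stain mainly at rings. If they don't stain at all, test the reagent on SDS-treated cells. With those controls satisfied, compare the percentage of cells with patches outside rings.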